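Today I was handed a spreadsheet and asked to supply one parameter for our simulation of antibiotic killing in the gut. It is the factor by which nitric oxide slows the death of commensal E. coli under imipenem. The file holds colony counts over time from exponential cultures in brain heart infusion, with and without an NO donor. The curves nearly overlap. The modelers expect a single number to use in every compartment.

Overlapping curves can come from the broth itself, which seems to let NO-treated cells sustain the membrane energy that killing requires. I cannot yet enter “no effect” everywhere.

First I need the identical dose tested in minimal medium with 0.4% glucose, at matched density and aeration. I'll include a sublethal uncoupler, roughly 50 µM CCCP, to confirm that protection is detectable. I'll also compare DiSC3(5) fluorescence in both media after 15 minutes, scaled between untreated and depolarized cells. If glucose brings more depolarization and protection, I'll supply separate parameters, each labeled by medium.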